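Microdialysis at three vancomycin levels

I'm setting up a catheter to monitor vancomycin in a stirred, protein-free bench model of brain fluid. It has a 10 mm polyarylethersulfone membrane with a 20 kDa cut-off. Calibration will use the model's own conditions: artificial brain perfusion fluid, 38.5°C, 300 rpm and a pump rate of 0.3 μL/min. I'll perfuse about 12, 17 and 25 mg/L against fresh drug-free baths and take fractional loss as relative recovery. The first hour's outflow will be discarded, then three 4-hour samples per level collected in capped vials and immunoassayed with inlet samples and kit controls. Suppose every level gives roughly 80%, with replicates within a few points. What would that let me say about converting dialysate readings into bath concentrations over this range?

I'm calibrating outward movement to predict inward movement, so I first ask what changes when the direction reverses. The membrane, fluid, temperature, stirring and flow all match. Vancomycin, at about 1.45 kDa, is well below the cut-off and has no protein to bind, so it meets the same diffusion resistance both ways. Adsorption could masquerade as loss, but appreciable binding should show up as drift or concentration dependence as sites fill. Steady values over twelve hours at three levels make that unlikely.

Would assay error cancel? A proportional bias does, because inlet and outlet share a matrix. The outlets will contain about 2.4, 3.4 and 5 mg/L, near the lower limit of some kits, so I'd confirm that they are within range. Still, even a 0.5 mg/L error shifts recovery by only two to four points, and each 72 μL sample is capped against evaporation.

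I would accept a single recovery of about 80% across the tested range and divide dialysate readings by 0.80, so that 16 mg/L indicates about 20 mg/L in the bath. Each result is an average over its collection interval, and the factor applies to this catheter under these bench conditions.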